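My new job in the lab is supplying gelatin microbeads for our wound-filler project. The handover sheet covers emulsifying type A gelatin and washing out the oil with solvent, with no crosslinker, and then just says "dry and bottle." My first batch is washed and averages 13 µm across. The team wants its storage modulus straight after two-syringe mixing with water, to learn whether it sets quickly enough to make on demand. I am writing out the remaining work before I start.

The modulus builds as water reaches the bead surfaces and shear sticks those surfaces together. Mixing lasts under two minutes, so a slow-wetting powder probably receives many strokes before it can bond. That makes "dry" the important word on the sheet. Room-temperature high vacuum sounds harmless, yet it slows wetting severalfold and delays gelation. I will proceed as follows.

1. I will leave a thin layer of beads in a ventilated space for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. When the mass holds steady, I will cap the bottle without a last spell on the pump.

2. I will put 20 µL of water on a little powder and expect it to disappear in about one second. A batch can reach constant weight and still fail here.

3. I will load 400 mg into one syringe and 1.6 mL of water into the other, expel the air, and mix at 25 °C for 100 back-and-forth cycles, one per second.

4. I will measure immediately between parallel plates at 25 °C, 1 Hz and 0.5% strain. At this size I expect around a hundred pascals, or several kilopascals after 200 cycles.

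5. If wetting or stiffness disappoints, I will mix three samples immediately and three after 60 minutes in water. If resting restores stiffness, hydration was limiting and the batch keeps that rest. Anything vacuum-dried gets it routinely.

Those comparisons need equal cycles, air and bead size. Air matching the water volume can raise the modulus about tenfold, while beads two or three times wider can lower it severalfold.

This guidance rests on one porcine gelatin, and the molecular cause is unknown. Before adopting moderate vacuum, freeze-drying, desiccant storage or more humid air, I would repeat steps 2 and 5. Air versus vacuum matters little after full hydration, and crosslinked beads may behave differently.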